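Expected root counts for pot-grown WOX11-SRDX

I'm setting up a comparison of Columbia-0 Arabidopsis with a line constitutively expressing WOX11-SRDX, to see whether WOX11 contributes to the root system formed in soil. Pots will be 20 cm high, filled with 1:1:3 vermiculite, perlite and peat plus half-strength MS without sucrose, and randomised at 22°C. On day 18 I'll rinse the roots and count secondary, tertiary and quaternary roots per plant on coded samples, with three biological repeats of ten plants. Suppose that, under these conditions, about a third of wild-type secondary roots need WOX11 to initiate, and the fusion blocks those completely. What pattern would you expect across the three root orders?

Let's start with an illustrative 30 secondary roots per wild-type plant. Blocking a third leaves about 20. Each missing secondary also takes its descendants with it, so if the survivors branch normally, 60 tertiaries would become about 40.

Could a shorter primary root produce the same drop? We would need roughly a third less branching length, a conspicuous growth defect that nothing here suggests, and we have already supposed a real initiation block. Modest shortening would add to that deficit. Measuring primary length at harvest lets us check, but counts per plant remain a fair measure of the root system.

Now let's compare space and time. At roughly 0.5 to 1 cm per day for about 15 days, the primary reaches 8 to 15 cm, so a 20 cm pot should impose little restriction. Secondaries emerge around days 6 to 8, and each further order takes roughly another four to six days. We should therefore have plenty of tertiaries by day 18, while quaternaries are only beginning.

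We expect WOX11-SRDX to have about two thirds of the wild-type secondary count, with fewer tertiary and quaternary roots too. A similar proportional loss is our starting estimate for tertiaries, and it would be larger if their own initiation also needs WOX11. Quaternaries should be sparse in both lines and may be absent from many SRDX plants. Lower totals at those orders would not alone show a direct WOX11 requirement, because there are fewer parent roots.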